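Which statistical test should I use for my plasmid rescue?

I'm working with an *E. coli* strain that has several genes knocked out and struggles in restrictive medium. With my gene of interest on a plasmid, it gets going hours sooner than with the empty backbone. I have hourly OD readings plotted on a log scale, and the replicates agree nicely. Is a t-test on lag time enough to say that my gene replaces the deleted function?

A t-test cannot tell you whether your gene helps or your backbone hurts. An empty vector can promote lysis by an unnoticed prophage, and cloning may disrupt the region responsible. Lysis followed by regrowth then looks like a long, very reproducible lag. I would do the following.

1. Add controls, which matters most. Run your two strains beside the host without plasmid and a vector with an unrelated insert or deleted cloning site. Include an inactive mutant of your gene if possible. If only the empty backbone does badly, your rescue is probably spurious.

2. Measure about every six minutes and use a linear axis. Look for stalls or drops below roughly OD600 0.25, which your current plots could hide.

3. Repeat in fully supplemented medium. Starvation is an unlikely explanation for a collapse that happens there too.

4. Spin down samples taken near the stall and spot tenfold dilutions of supernatant on a soft-agar lawn of a sensitive strain. PFU/mL equals plaques × fold dilution / mL spotted. An absence of plaques on a matched receptor knockout, such as Δ*fhuA* for ϕ80, helps identify the phage, and sequencing can confirm the prophage. Count viable cells too, because nearly normal growth can accompany high titres.

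5. If the backbone is at fault, switch to an inactive-insert or cloning-site-deleted control, and remove any FRT-flanked host resistance cassettes with FLP. This leaves the prophage in place, so verify that the new control matches the plasmid-free host without an early crash.

6. Now run your statistics. Your gene must beat the validated controls specifically in restrictive medium. If it is a proposed transporter, you also need uptake data.

The evidence for this problem comes from one combination, GR536 with pBAD30, and the mechanism is unknown. If your backbone passes these checks, keep using it.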